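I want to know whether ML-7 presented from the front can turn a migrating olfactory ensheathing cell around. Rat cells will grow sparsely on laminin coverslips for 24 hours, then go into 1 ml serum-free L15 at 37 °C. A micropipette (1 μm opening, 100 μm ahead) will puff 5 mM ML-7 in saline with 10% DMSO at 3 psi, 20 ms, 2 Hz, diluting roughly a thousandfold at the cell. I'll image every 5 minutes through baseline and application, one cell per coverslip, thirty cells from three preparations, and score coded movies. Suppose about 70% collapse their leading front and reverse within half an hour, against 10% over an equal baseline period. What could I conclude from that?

I'll start with what reaches the cell besides ML-7. The 10% DMSO sounds harsh, but a thousandfold dilution leaves about 0.01%. Even if dilution were ten times poorer, 0.1% is routinely tolerated, and I would expect to need something near percent levels to collapse a lamella. The saline is diluted just as much, so it barely alters the L15.

Then I consider the puffs themselves. A 1 μm opening at 3 psi for 20 ms ejects volumes of roughly picolitre order, and that flow has largely dissipated 100 μm away. A cell attached to laminin should feel very little shear, far too little to plausibly raise reversals from 10% to 70%. Half an hour gives 3,600 pulses, or roughly several nanolitres in 1 ml, so neither solvent nor drug builds up enough to erase the gradient. Vehicle puffs would document this directly, and I would expect them to look like baseline.

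I also wonder about time in serum-free medium, since application always comes second and these cells do reverse spontaneously. However, L15 holds its pH in air, and about an hour at 37 °C is mild provided evaporation is limited. Drift might add a few reversals, but hardly take three cells out of thirty to twenty-one.

I would therefore conclude that ML-7 presented from the front can collapse the leading front and reverse most of these cells within half an hour under your conditions. The estimated 5 μM at the cell is a reasonable concentration for inhibiting myosin light chain kinase, so the result is consistent with that kinase helping to maintain the front. Establishing it as the target, or showing that a gradient is required rather than uniform exposure, would be separate experiments, but the question you asked would be answered yes.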